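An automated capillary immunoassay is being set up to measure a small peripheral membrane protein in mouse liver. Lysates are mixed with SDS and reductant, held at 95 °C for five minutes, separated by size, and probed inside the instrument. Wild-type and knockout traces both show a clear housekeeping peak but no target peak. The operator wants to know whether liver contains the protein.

Peak area is proportional to abundance × fraction surviving preparation × detection efficiency. Heating in SDS can shrink the middle term, even for a soluble, globular membrane-associated protein, while sparing the housekeeping protein. Splitting one lysate fixes the other terms, so any difference reveals the effect of heat.

Prepare both genotypes cold with protease inhibitors and add reducing sample buffer. Run matched aliquots together after either 10–15 minutes at room temperature or 5 minutes at 95 °C. A peak unique to unheated wild type exposes a false negative. Precedent is scant, so select the treatment by this comparison.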